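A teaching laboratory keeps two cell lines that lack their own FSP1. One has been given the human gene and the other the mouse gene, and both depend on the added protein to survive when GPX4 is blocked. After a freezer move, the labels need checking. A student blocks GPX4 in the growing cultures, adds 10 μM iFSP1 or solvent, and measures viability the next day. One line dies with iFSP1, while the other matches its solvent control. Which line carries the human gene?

A hasty species call can mistake mouse FSP1 for human when the protein is purified. In the NADH/resazurin assay, iFSP1 inhibits both, with IC50 values near 13 μM for mouse and 0.33 μM for human, so that test needs about 2 μM and its own calibration curves.

This student, however, treated living cells, where 10 μM iFSP1 is human-specific. The usual reading therefore holds. Confirm that both solvent controls are healthy, then label the line that died as human FSP1 and the surviving line as mouse FSP1.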